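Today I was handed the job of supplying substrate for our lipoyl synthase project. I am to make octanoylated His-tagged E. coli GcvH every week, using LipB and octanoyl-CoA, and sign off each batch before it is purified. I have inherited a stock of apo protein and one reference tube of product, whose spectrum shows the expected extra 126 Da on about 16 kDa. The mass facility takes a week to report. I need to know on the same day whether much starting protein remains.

My first instinct is that a change below 1% cannot show on SDS-PAGE. But that assumes mobility follows mass, which is a bad assumption for a small acidic protein that binds SDS poorly. Octanoylated GcvH actually runs visibly below the apo form on a 12% SDS gel, and the pair is clearer than on a 12% native gel. The reason is unproven, but I can still use the shift. Leftover starting material will be the upper band.

I should settle the gel conditions first. I will run apo protein, the reference product and a blend, altering the load and run length until the blend gives a clean doublet. Those lanes will tell me which band is which more safely than the ladder.

Each batch will start at 25 µM GcvH, 5 µM LipB and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C, with a small enzyme-free portion alongside. I will pull several samples over thirty minutes and another at two hours. They go directly into SDS loading buffer, 1× final, and wait at −20 °C.

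Conversion is lower / (upper + lower), measured within one lane and omitting LipB. Since this is established only as a qualitative test, I need known mixtures to calibrate it. I especially want mixtures with little apo protein, so I know how much could escape detection. A strong upper band at two hours means I hold the batch.

For an independent check, I will stop separate samples in 0.1% trifluoroacetic acid for C18 HPLC with an acetonitrile gradient, integrating at 220 nm, where apo comes off first. I will still send product for intact mass.

If the project later wants another acyl chain or acceptor, I must try its standards on both gel types before trusting any shift.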